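A biochemist would naturally assume that if omitting a ubiquitin carrier stops a reaction, the carrier was delivering ubiquitin. With a truncated version of the ligase HUWE1, however, even a carrier that cannot be loaded can support product formation. How it helps is unknown. The revealing control keeps the protein present but disables its chemistry.

In general, removing something tests everything that comes with it.

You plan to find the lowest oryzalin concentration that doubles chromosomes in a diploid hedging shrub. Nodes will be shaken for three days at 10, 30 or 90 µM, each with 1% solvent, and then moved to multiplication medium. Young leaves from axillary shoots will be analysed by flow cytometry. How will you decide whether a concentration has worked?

Judging against the diploid stock would remove the handling along with the drug, merging their effects.

| Role | Ligase assay | Shrub culture |
|---|---|---|
| Claimed action | Ubiquitin transfer | Doubling by oryzalin |
| Accompaniment | Carrier's presence | Solvent and shaking |
| Misleading reference | No carrier | Untreated stock |
| Fair reference | Disabled carrier | Shaken solvent-only nodes |

The match is one of design. No disabled drug is needed, because the suspect here is the delivery. Overlooking it could set your minimum effective concentration too low.

**What to know:** Shaking with solvent can produce tetraploids and mixoploids without oryzalin, enough to explain yields of a few percent. This rests on one species, and stress is an unconfirmed cause.

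**What to do:** Add a concurrent group with 1% solvent, three days of shaking and the same subcultures. Score its ploidy as well as its survival. Screen about sixty shoots in every group, one per node, and accept a concentration only when its yield exceeds the control's by Fisher's exact test.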